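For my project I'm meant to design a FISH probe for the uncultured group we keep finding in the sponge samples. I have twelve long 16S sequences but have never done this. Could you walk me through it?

Start by aligning your sequences with close relatives from SILVA, removing chimeras and checking that they form one clade. Use ARB or DECIPHER to find an 18 to 22 base site shared by all twelve, with roughly 50 to 60% GC and preferably two or more central mismatches to non-targets. Your probe is its reverse complement.

Check specificity in SILVA TestProbe and predicted binding in mathFISH, then order two or three candidates labelled with Cy3 or Cy5. Check unstained tissue first, since sponges autofluoresce.

Hybridise fixed sections at 46 °C across 10 to 50% formamide, wash at 48 °C, and choose the highest concentration that stays bright. Include EUB338 mix and NON338 as controls. Two specific probes lighting the same cells is convincing evidence. If signals are faint, try CARD-FISH.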